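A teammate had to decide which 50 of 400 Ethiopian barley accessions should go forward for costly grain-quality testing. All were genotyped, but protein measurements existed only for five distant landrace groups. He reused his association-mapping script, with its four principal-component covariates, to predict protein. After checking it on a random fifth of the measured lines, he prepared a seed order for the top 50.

In strongly structured data, differences between groups carry information about alleles that also vary within groups. Fixed group effects discard it and usually worsen rankings in an unmeasured group, while fixed principal components can extrapolate and occasionally fail badly. His random holdout would expose neither problem.

Before ordering seed, he should rerank using intercept-only GBLUP, with measured and Ethiopian lines in one relationship matrix. Since support for this default is mixed, he should leave out each landrace group, compare within-group prediction accuracy, and restore covariates only if they reliably win.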